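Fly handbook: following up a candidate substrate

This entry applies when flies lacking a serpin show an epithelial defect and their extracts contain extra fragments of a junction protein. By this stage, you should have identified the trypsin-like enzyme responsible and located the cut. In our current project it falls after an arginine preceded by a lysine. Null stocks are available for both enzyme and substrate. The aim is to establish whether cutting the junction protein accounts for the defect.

1. Edit the endogenous gene so that only the P1 arginine, immediately before the cut, becomes glutamine. This removes the charge with little change in bulk. Keep the lysine. Taking it out as a precaution may barely improve protection, yet can leave a nearly null fly with the very defect you hoped to cure.

2. Screen the variant in cultured cells, and discard it if it is readily cut or fails to assemble. A pass is provisional, because a protein can be expressed, localized and dimerized normally and still fail in the animal.

3. Measure cutting in tissue without the serpin, since culture can conceal residual cleavage. On one blot, obtain the cleaved-to-intact ratio for healthy flies (H), serpin mutants (D) and edited serpin mutants (E). Suppression equals (D − E) / (D − H). Consider further edits only if substantial cutting persists or several sites are shown to be used.

4. Before interpreting any rescue, raise otherwise normal edited homozygotes beside wild-type, substrate-null and protease-null flies. Record survival, examine sections and quantify barrier leakage. This is the decisive test of the allele. If it behaves like the substrate null, it cannot answer your question. If it behaves like the protease null, some normal cleavage is probably required.

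5. Score rescue at a stage when serpin mutants are already affected but flies carrying only the edit still look normal. Later, the allele's own defects could obscure a benefit.

6. If there is no rescue, remove the protease from the edited serpin mutants. Recovery with no further fall in substrate cleavage implicates another action of the enzyme. Check total substrate too, because it can disappear without being cut.

Support for this procedure comes from one mouse protein and does not separate the number of substitutions from the amino acids chosen. A double edit might harm structure or block necessary cleavage more completely. Even a single edit may be partly defective, so always complete step 4.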